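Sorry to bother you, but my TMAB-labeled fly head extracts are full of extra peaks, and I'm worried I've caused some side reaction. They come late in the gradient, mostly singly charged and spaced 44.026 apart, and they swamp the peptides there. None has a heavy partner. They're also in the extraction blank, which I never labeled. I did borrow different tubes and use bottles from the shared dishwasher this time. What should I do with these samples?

Keep the samples, as they are probably recoverable. This is almost certainly polyethylene glycol or a related detergent, whose repeat unit is 44.026 Da. Its presence in the unlabeled blank rules out a TMAB side reaction. Late elution favors detergent from the dishwasher, with the borrowed tubes the next suspect.

Hold off on further injections, since it can foul the column, and check the data you already have. Earlier peptides should be usable, as should late ones with clean, adequate signal, because coeluting isotopic partners are suppressed about equally.

If you need the late region, I'd use strong cation exchange, trying a small portion first. Another C18 cleanup alone won't help much, because the detergent follows the peptides.

- Desalt first if the sample is salty, then load onto an SCX tip in 0.1% formic acid with 25% acetonitrile. The positively charged TMAB peptides bind, while the neutral polymer passes through.
- Wash with at least 10 to 20 bed volumes of the same solvent.
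- Elute with 0.5 M and then 1 M ammonium acetate in 25% acetonitrile. Use salt, since raising the pH won't remove TMAB's permanent charge.
- Evaporate the acetonitrile, acidify and desalt on C18. Keep every fraction until you've checked recovery.

Before reinjecting, wash the column with high organic and run solvent blanks until the series fades. If cleanup loses too much, excluding singly charged precursors will improve MS/MS sampling, though it won't cure suppression. Re-extract only if important peptides are still missing.

To find the source, put fresh extraction solvent in a dishwasher bottle, a borrowed tube and one of your usual tubes. Run untouched solvent first, then these rinses, with the suspects last. Replace any solutions stored in the contaminated containers. For the next extraction, return to your usual tubes and keep dedicated glassware rinsed only with ultrapure water and LC-MS grade solvent. Keep including that blank, too, since it made this easy to diagnose.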